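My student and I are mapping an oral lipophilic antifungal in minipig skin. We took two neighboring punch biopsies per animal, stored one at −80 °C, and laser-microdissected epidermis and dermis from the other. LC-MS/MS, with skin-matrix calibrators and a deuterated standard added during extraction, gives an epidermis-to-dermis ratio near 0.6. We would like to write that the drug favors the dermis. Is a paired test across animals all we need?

A paired test would tell you that the gap is reproducible, but a recovery bias is reproducible too. If microdissection recovers half as large a share from epidermis as from dermis, your 0.6 is really 1.2. Neither the calibrators nor the deuterated standard can exclude this, as both enter after the cutting is over.

Use the stored punches to find out. Separate the layers by hand while cold, trimming away as much carryover as possible, then homogenize and assay each. Check the drug's stability in both layers under your working conditions too.

For each layer, take the natural log of microdissected/homogenate concentration in every pig, average, and exponentiate to obtain f. Multiply 0.6 by f(dermis) / f(epidermis). Resampling whole animals through this calculation gives an interval that includes both factors' uncertainty.

Claim a preference for dermis only if that interval stays below one, and say that the values were rescaled against hand-cut layers, which are less pure. Evidence from other drugs is too sparse to predict whether yours will need a large correction.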